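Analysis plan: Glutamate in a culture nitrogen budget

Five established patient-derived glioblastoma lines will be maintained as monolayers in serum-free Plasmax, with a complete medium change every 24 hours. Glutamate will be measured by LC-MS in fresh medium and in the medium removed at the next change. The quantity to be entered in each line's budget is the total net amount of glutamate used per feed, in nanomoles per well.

Sample timing matters when spent medium is used to estimate uptake speed. Some glioblastoma monolayers grown this way consume the roughly 100 µM supply within about three hours, after which a daily average understates their rate. Laboratories differ on this, so a rate study would first check its own cultures over the early hours. Our budget requires the amount used per feed, which is the same whenever the glutamate disappears. Fresh and final samples therefore answer the question.

1. We will seed replicate wells of each line at its normal density, with identically coated cell-free wells on every plate. The experiment will be repeated from independent passages.
2. At feeding, we will remove the old medium completely, add a recorded volume and retain an aliquot of the fresh batch.
3. At 24 hours, we will collect medium from all wells and record the remaining volumes to allow for evaporation. Samples will be cleared of debris and frozen.
4. Fresh and final samples will be assayed in one run, with an internal standard and a calibration curve.
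5. Each concentration will be converted to an amount. Micromolar concentration multiplied by millilitres gives nanomoles.
6. Net use will be calculated as (fresh amount − final amount) in each culture well, minus the mean of the same difference in the cell-free wells.
7. Where a final sample lies below the quantification limit, we will calculate use with the remainder set first to zero and then to that limit, and give the resulting narrow range.
8. We will average wells within each passage, then summarise the mean and spread across passages.

Two lines that both use everything supplied will correctly receive the same total. We will enter the corrected values in the budget as nanomoles of glutamate per well per feed.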